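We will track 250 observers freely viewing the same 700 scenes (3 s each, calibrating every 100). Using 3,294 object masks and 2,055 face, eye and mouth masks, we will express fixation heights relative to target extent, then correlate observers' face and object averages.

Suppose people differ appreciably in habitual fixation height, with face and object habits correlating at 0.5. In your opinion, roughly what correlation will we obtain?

Each observer's average combines their habitual fixation height with sampling noise, which shrinks with the square root of the number of independent fixations. The expected correlation is the true correlation multiplied by the geometric mean of the two averages' reliabilities.

Scatter from target to target would matter if those averages rested on few fixations. Here, each person views scenes for 35 minutes, giving roughly 6,000 fixations, with probably a thousand or more in each category. Assuming a scatter of about 0.25 of target height, the standard error is around 0.008. Against an illustrative between-person standard deviation of just 0.03 to 0.05, that gives reliabilities of roughly 0.93 to 0.98. Repeated fixations on the same target will lower these a little, while showing everyone the same scenes keeps stimulus differences small. The attenuation amounts to only a few hundredths.

You should obtain a correlation close to 0.5, with an expected value of perhaps 0.47 to 0.49. With 250 observers, its 95% interval will extend about 0.1 either side.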